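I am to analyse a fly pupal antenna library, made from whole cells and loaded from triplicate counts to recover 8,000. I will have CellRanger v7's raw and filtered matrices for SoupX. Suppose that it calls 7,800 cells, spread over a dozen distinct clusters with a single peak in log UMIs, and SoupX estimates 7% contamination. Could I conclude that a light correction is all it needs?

The obvious worry is that SoupX needs varied cell types to find genes that a cluster shouldn't express, but a dozen distinct clusters supply that.

I would also be letting one program choose the population from which another estimates background. If the first lets in items that are mostly background, the second can overshoot. With CellRanger, thousands of surplus low-UMI barcodes can inflate SoupX's figure severalfold, probably because many are empty droplets.

That takes a surplus, however, and I wouldn't have one. Calls of 7,800 match a well-counted target of 8,000, and there would be no separate low peak. These are just the conditions in which automatic calling is adequate, and 7% lies in the usual 0–10% range for whole cells. I would accept the estimate, run `adjustCounts` and move on to annotation.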